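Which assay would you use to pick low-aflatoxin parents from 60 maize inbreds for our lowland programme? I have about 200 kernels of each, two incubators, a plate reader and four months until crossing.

I would use the laboratory kernel screening assay and measure aflatoxin by ELISA on your plate reader. It needs little seed, and you can run it twice before crossing. Rank on toxin, because visible mould is an unreliable guide.

Surface sterilise undamaged, viable kernels, rinse, and dip them in a known toxigenic Aspergillus flavus isolate, ideally local, at about a million conidia per ml. Put them in open dishes inside lidded trays lined with wet paper and incubate for seven days at 30°C. Use four replicates of ten kernels per inbred, with each complete replicate in one incubator. Include a susceptible check, an uninoculated control and a resistant check such as Mp313E or a resistant IITA TZAR line. Handle spores and ground grain under suitable containment.

Dry the kernels at 60°C, grind each replicate whole and extract in 70% methanol, or as the kit directs. Try the checks first to find your dilutions, since inoculated kernels often read far above the top standard.

Analyse log values and retest the best 15 with six replicates, three at 30°C and three in your second incubator at 35°C. Lowland grain can get that hot, and kernel resistance can fail at 35°C while the fungus still makes plenty of toxin, though how many lines this affects is uncertain. Keep the hot results even if the checks converge, provided they separate at 30°C. Choose five or so that stay low in both runs and at both temperatures. That leaves about 100 kernels of each finalist for planting.

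The assay misses husk, silk and insect effects, so confirm your parents in an inoculated lowland trial alongside the crossing nursery and drop crosses from any that fail. Field testing is the better first choice only when you have a full season to spare. If ELISA kits are the constraint, pool replicates in the first round and assay them separately in the second.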